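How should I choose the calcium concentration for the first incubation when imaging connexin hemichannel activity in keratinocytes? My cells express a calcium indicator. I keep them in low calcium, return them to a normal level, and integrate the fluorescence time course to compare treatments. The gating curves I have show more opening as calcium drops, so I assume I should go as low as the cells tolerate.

Start at 60 µM for 15 minutes at room temperature, and go lower only if your own controls justify it. Gating curves describe the channel, whereas your indicator reports everything the cell does with calcium.

On returning to 2 mM, expect a spike within 20 seconds and a much wider wave cresting at 2–3 minutes. The wave provides the bulk of your integral. Starting at 20 µM can remove it, leaving a small area that distinguishes treatments poorly. Depletion of the stores that amplify the response is a plausible but untested explanation, and you should not rely on store-operated entry to make up the loss.

The cutoff is not well established. To locate yours, run fresh cultures at several starting levels, with and without 100 µM flufenamic acid. Record for ten minutes, divide the baseline-subtracted signal by the peak rise from a final 0.4 µM ionomycin addition, and integrate up to that addition. Use the level giving the best separation.

If the wave is absent, check the starting calcium and that the final concentration exceeds roughly 0.5 mM before blaming the channels. This advice may not extend to dye uptake, electrophysiology or cells that never produce a wave.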